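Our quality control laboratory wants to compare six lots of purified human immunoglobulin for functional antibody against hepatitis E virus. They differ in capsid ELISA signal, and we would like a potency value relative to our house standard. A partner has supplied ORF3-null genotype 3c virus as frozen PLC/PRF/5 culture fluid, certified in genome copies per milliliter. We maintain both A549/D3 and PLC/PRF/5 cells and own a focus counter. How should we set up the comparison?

Build the assay around detergent-stripped virus. Loss of ORF3 nearly abolishes release from A549/D3 cells, but your partner's PLC/PRF/5 cells continue to secrete abundant particles enclosed in lipid. Anti-capsid IgG cannot cross that layer, so strong and weak lots could look equally inactive against the fluid as supplied.

1. Clarify the fluid and add 0.5 mL of 10% (w/v) sodium deoxycholate in water per 4.5 mL. Incubate for 2 hours at 37°C, with a parallel tube lacking detergent.
2. Load a 50 kDa polyethersulfone concentrator, spin at about 3,300 × g for 10 minutes, and recover the virus from the upper chamber.
3. Put virus-free medium through both steps and apply it to cells. Add buffer exchanges until it is harmless, because damaged monolayers distort counts.
4. Measure focus-forming units after processing. Do not dose from the certificate, as the mutant needs several times more genomes per focus than wild type. Start with PLC/PRF/5 as the readout, since the mutant propagates poorly in A549/D3.
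5. Test known positive and negative antibody preparations against both tubes. Inhibition that rises with concentration only in the treated arm shows that the capsid was covered.
6. Confirm removal on 10–60% iodixanol gradients run at 255,000 × g for 4 hours at 4°C. Quantify RNA by fraction and look for a shift toward higher density.
7. Adjust all lots and the standard to equal IgG concentration, dilute fourfold, and pilot about 100 focus-forming units with 1 hour at 37°C before plating. If the curves are parallel, divide each lot's reciprocal 50% dilution by the standard's to obtain relative potency.

Experience with this mutant is limited to one strain and animal sera, so step 5 matters for your purified product. Include formulation buffer alone as well. Describe the result as anti-capsid potency, without claiming protection against the enveloped virus in patients' blood.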